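Dear student,

Whenever we measure a contribution by removing it, anything else that our tool removes gets added to the bill.

Microbiologists meet this with honey. They add catalase to destroy its peroxide, and call the lost antibacterial activity peroxide's share. But catalase can also weaken the action of methylglyoxal, another antibacterial ingredient, for reasons still unsettled. Two contributions shrink, and peroxide is credited with both. Keep that in mind for your project.

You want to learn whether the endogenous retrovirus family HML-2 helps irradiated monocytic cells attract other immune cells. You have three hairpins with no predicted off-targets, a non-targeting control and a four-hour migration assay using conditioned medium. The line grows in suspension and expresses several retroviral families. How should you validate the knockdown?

You too will be reading a share from a subtraction, which fails if a second contributor falls with the first. Your hairpins are the catalase, HML-2 is the peroxide, and the other families are the methylglyoxal. If their RNA also promotes attractant release, you could overrate HML-2. Unlike a honey ingredient, however, they can't easily be tested alone, so you must watch them within the cells.

Targeting HML-2 can lower families that the hairpins don't match, possibly because less retroviral RNA means less interferon or NF-κB signaling to their promoters. The evidence is thin, so check your own line. Pick about five expressed families, including distant ones, and use primers that cannot amplify HML-2. Run them beside the target on your first RT-qPCR plate, testing each hairpin separately, with and without irradiation, and include no-reverse-transcriptase controls. If they fall, attribute any lost migration to reduced expression of several families after targeting one.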